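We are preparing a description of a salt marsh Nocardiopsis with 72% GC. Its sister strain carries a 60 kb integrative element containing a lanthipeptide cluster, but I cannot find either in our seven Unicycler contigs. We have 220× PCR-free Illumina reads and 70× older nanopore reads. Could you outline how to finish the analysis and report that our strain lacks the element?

Hold that claim until the long reads have been assembled independently. Unicycler uses them chiefly to untangle an Illumina graph, so GC-rich regions missing from that graph may never reach your contigs. Neither high depth nor a low contig count rules this out.

1. Run Canu on the nanopore data alone. This matters most, because it bypasses the graph.
2. Correct indels with Pilon. Distrust frameshifts wherever short reads fail to map uniquely.
3. Align the two assemblies and the sister strain's element at the nucleotide level. Annotate both assemblies and inspect contig ends for fragments.
4. Map raw nanopore reads to the sister genome. Continuous coverage across the element indicates that you have it. An uncovered element with reads crossing the empty insertion site supports absence.
5. Use "absent" only if Canu and the raw reads agree. If doubt remains, say "not detected in this assembly" and name the software.

Findings differ from lab to lab, and your contigs may prove nearly complete. Steps 3 and 4 will test that.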